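It is easy to conclude that a protein lacks a lipid anchor when it stays in water instead of entering detergent. Yet anchored proteins partly do this when aggregated, probably because the lipid is buried. Unfolding them first sends them into the detergent.

A blank nuclear body invites a similar mistake. An antibody can miss a protein that a fluorescent tag shows is inside, possibly through masking or poor penetration. Both tests need access to their target.

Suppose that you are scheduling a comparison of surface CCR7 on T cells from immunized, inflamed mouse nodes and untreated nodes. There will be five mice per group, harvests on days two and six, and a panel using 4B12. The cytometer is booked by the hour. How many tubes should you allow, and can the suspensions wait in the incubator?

Detection here also depends on an exposed site, and the groups may differ in what covers it. Chemokine stands where aggregation did, so inflamed samples could falsely suggest receptor loss. These cells must stay intact, so uncovering has to be brief.

Bound chemokine, above all CCL19, can screen surface CCR7 from 4B12. This isn't seen in every lab, so budget for checking it, with 40 tubes per harvest plus setup controls.

1. Keep cells on ice, because warmth allows both ligand release and receptor recycling.
2. Pilot 15–60 seconds in ice-cold 0.2 M acetic acid with 0.5 M NaCl, using CCL19-loaded and unloaded cells.
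3. Give each mouse acid-washed and mock-washed aliquots, each with a fluorescence-minus-one control.
4. Neutralize immediately, wash twice and stain identically.
5. Test whether washing changes the group difference.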